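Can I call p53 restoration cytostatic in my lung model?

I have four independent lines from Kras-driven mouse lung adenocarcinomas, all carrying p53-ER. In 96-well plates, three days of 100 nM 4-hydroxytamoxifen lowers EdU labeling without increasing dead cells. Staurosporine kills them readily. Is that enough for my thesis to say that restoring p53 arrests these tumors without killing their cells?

Not yet. Such lines can merely arrest on plastic while also undergoing apoptosis in Matrigel, as the tumors do. Staurosporine doesn't test whether your plates allow p53-driven death.

Embed the lines in 3:2 Matrigel and medium, wait 48 hours, and repeat your treatment, refreshing daily, with vehicle controls and matching monolayers. Stain the gels intact with calcein AM and ethidium homodimer, and stain duplicates for cleaved caspase-3. If dead fraction and caspase both rise over vehicle, report apoptosis and show both formats. Labs don't all see this difference, so verify it in yours.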